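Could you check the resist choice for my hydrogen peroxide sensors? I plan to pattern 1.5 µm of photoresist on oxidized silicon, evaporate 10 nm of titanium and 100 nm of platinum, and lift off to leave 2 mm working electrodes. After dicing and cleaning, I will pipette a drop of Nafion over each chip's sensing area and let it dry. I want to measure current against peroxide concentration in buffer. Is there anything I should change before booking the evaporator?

The resist thickness that suits a liftoff depends on what is being lifted off. When Nafion is spun into resist openings and the excess has to leave with the resist, a layer of about 15–20 µm helps, at least anecdotally, even though the dry film is under a micrometer thick. Your resist only has to pattern 110 nm of evaporated metal. It will be gone before you pipette any Nafion, so ordinary thin resist is right.

Coat, expose and develop the 1.5 µm layer with your usual metal liftoff recipe, and check that the openings have cleared. Evaporate the titanium and platinum, soak in your normal remover until the unwanted metal releases, and rinse. Under the microscope, look for complete electrodes with no leftover resist or metal between the leads. Then dice, clean, apply the Nafion drop and let it dry before you calibrate in peroxide.

Your resist is more than ten times the height of the metal, which is ample. Keep it at 1.5 µm and book the evaporator.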